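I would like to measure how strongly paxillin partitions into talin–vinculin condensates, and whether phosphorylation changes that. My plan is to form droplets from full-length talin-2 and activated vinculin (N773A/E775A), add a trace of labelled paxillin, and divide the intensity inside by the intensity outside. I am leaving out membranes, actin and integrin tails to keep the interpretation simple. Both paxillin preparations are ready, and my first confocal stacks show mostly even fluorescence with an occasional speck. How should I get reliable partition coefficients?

You need a dense phase before you can measure partitioning, and that vinculin is unlikely to give you one. N773A/E775A releases only one of its two head–tail contacts, leaving it too closed to network autoinhibited talin-2. Ratios from those specks could simply describe aggregates.

Remake full-length vinculin with K944Q, R945Q and K1061Q added to your existing mutations. Switching to the D1 fragment will not produce droplets either.

Premix the new protein with talin-2 and dilute into pH 7.5 buffer with 0.25% methylcellulose and 50 mM KCl, allowing for salt in the stocks. Try 1 to 6 µM of each, and choose a concentration from total droplet volume after an hour at room temperature. Confirm fusion and recovery after bleaching. Adding A50I to the new construct should abolish the droplets.

Only then add paxillin and divide the background-subtracted intensity in droplet centres by that in the surrounding solution. Compare both preparations at the same salt concentration and droplet age, because the material matures. Report the values as applying to this mutant scaffold in vitro.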